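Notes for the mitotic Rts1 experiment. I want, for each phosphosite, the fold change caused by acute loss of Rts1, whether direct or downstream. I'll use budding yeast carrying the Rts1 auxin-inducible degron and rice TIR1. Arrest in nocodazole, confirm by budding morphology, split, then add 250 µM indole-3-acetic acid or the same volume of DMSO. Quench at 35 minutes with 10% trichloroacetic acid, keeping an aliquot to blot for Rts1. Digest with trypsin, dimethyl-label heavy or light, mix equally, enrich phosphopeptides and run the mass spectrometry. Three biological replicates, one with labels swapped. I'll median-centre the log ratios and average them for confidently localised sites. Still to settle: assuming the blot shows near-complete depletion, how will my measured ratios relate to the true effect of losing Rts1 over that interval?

Splitting one arrested culture gives both halves the same tag, TIR1, nocodazole exposure and solvent, and acid quenching stops both rapidly. The main difference besides Rts1 is indole-3-acetic acid itself, whose effects would survive both replication and label swapping. It is a weak acid that can accumulate in yeast and inhibit TORC1, so some independent phosphorylation changes are possible. Substantial effects, however, are mainly expected at higher doses, towards the millimolar range, or in acidic medium that favours uptake. At 250 µM for 35 minutes in ordinary rich medium, they should be small and confined to a minority of sites. Treating a TIR1 strain with untagged Rts1 would identify these, and is most worthwhile if the medium is acidic or the hits cluster in TORC1 signalling.

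The labels also differ between halves. With two replicates in one orientation and one in the other, a simple mean leaves a third of any consistent label bias. Even a 10% bias would leave only about 3%, and averaging within each orientation first removes it. Enrichment losses largely cancel because the samples are already mixed.

Median-centring corrects unequal input only if the typical site is unchanged. Losing a phosphatase subunit pushes changes mostly upwards, so centring could subtract some real signal. A large error would require much of the phosphoproteome to respond, whereas Rts1 directs only one branch of PP2A and the interval is short. The likely offset is small beside a twofold change.

Given near-complete depletion, the measured ratios should therefore approximate the true direct and downstream effects of losing Rts1 over that interval, without a large systematic distortion. They describe phosphopeptide abundance at 35 minutes, including the time taken for degradation, so slowly responding sites may not have reached their final levels. The plan can proceed as written.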